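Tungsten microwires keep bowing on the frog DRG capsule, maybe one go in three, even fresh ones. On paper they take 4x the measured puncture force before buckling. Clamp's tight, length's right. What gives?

My best bet is that your calculation assumes a pinned tip, while the real tip sometimes skates on the capsule. A clamped wire with its tip free to slide buckles at about one eighth of the pinned load, turning your fourfold margin into about half the force you need. Contact varies between attempts on a curved, mobile ganglion, so size the wire for a free tip (effective length factor K = 2 rather than 0.7), then add your safety margin.

Watch a few attempts from the side at high magnification. If the tip slides before the wire bows, aim square to the surface at the crown of the ganglion and shorten the free length. Halving it quadruples the buckling load, giving you about a twofold margin with a free tip. If you need the reach, run the wire through a close-fitting glass capillary ending just above the tissue. A sharp, symmetric etched point also catches better than a cut end, though it can still slip.

If the tip stays put but the ganglion rolls, you lose lateral support in much the same way. Pin the roots and surrounding connective tissue under slight tension, or support the ganglion from behind.

If neither moves sideways, inspect the failed wires for hooked tips, which even fresh ones can have. Good tips that bow well above your usual puncture force suggest tougher patches of capsule. The fallback is to nick the capsule or soften it with a brief local collagenase treatment, provided you aren't measuring intact puncture force.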